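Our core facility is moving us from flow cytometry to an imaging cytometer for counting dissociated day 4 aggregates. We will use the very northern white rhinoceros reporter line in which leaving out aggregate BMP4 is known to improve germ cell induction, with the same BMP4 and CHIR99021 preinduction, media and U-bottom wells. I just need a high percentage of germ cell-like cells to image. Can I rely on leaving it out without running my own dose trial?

Yes. You are keeping the line and culture conditions in which omission works, and the counting instrument cannot change what has formed in the wells. In these cells the germ cell percentage drops as aggregate BMP4 increases, and omission gives up to about 40% on day 4.

Keep BMP4 in the preinduction, leave it out of the aggregates, and add no BMP inhibitor. Those aggregates are your positive samples, so never use them to define background. Set the imager's BLIMP1 threshold with undifferentiated cells and its OCT4 threshold with reporter-free cells, then count the double positives.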